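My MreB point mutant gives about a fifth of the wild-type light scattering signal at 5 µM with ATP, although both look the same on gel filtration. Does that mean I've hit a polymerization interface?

Not necessarily. Scattering depends strongly on bundling, so a mutant that makes normal filaments but fewer bundles could easily lose that much signal. Gel filtration argues against gross misfolding, but says little about nucleotide binding. I'd work through it in this order:

1. Pellet both proteins at 5 µM, with and without ATP, at about 100,000 × g for 25 minutes at your assay temperature. Preclear the stocks first, and compare supernatants and pellets on a gel. Similar ATP-dependent pelleting points to altered bundling.
2. If less mutant pellets, titrate both from about 0.5 to 20 µM. A higher critical concentration means weaker assembly. For example, a shift from 1 to 4.2 µM would explain your entire effect. Incubate to a plateau, since the mutant may just nucleate slowly.
3. Look by negative-stain EM for changes in filament length, protofilament pairing and bundling.
4. Compare thermal melts with and without ATP to check stability and nucleotide binding. Reduced ATPase activity alone won't settle this, because assembly affects hydrolysis.

Also map the residue onto an MreB filament structure. If it lies at a subunit contact, and the mutant is stable and binds ATP but has a raised critical concentration, you have a good case for an interface defect.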